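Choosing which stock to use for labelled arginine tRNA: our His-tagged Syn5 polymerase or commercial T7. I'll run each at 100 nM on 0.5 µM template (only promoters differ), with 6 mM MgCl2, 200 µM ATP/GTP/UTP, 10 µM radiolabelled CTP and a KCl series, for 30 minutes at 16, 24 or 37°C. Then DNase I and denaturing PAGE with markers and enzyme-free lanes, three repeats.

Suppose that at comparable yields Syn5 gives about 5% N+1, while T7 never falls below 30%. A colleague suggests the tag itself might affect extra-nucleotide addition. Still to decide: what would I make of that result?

I first need to separate what I am choosing from what I might want to explain. The stocks differ in polymerase, tag, purification and storage buffer. The tag could conceivably alter how long the enzyme lingers at the template end, and this comparison cannot isolate that. But I would be using the tagged stock to make my RNA, so even if the tag caused the entire difference, my choice would be the same. It matters only if I claim that native Syn5 is intrinsically more precise.

Could the reactions be unfairly matched? Equal protein concentrations need not mean equal activity, and 10 µM CTP could run low, favouring stalled products or changing the balance between synthesis and extension of finished RNA. However, I am comparing at similar yields with the same transcribed sequence and nucleotide supply, and T7 stays at 30% or more throughout the salt and temperature series. Different reaction progress is therefore a poor explanation for a sixfold gap.

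I also wonder whether the label counts both bands equally. If the extra nucleotide is C, N+1 carries one more labelled residue on top of roughly twenty. That inflates its signal by about 5% of its own value, turning a true 30% into about 31%, which is far too little to matter. Running the products alongside each other with markers lets me confirm that I am assigning the same N band in both.

I would take the result at face value and use our His-tagged Syn5, at the KCl concentration and temperature giving good yield with about 5% N+1. Under these labelling conditions, it makes this tRNA with at least sixfold less N+1 than the commercial T7 stock. I would describe it as a comparison of those two preparations, and I would not need to remove the tag to decide.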